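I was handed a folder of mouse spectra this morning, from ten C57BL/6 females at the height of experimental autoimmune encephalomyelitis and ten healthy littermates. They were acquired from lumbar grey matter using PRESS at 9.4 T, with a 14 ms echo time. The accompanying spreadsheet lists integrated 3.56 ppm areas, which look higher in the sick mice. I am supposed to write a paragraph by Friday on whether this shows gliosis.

My reflex is to call this myo-inositol, but I learned that in brain. Lumbar grey matter is rich in glycine, whose singlet apparently dominates here. From areas alone, I can only write “probably glycine, with a possible myo-inositol contribution.”

I need to refit the raw spectra with both in a matched PRESS basis, extending to 4.2 ppm. I will credit myo-inositol only if its other resonances, including 4.06 ppm, rise too. If its Cramér-Rao bounds mostly exceed 15%, I cannot say whether it changed. Either way, I need glial staining before claiming gliosis.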